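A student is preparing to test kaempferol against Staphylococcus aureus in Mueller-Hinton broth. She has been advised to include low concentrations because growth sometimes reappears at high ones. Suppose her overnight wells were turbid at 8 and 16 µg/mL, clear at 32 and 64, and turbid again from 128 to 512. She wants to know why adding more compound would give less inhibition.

**1. What causes this pattern?**

The cause is unsettled. The observation is that kaempferol, like quercetin and galangin, inhibits a reference S. aureus strain in broth, while turbidity reappears at two to four times the minimum inhibitory concentration (MIC). One possibility is that the compound precipitates or aggregates, either leaving less in solution or making a haze that resembles growth.

**2. Does she need the explanation to test the compound properly?**

No. Testing only 512 µg/mL would miss this activity, whereas a complete twofold series across 8–512 µg/mL finds it whatever the mechanism. Outcomes differ from lab to lab, so she should run that series on her own strain, in triplicate with growth and solvent controls. At 20–24 h she reads OD600 in all wells and subtracts cell-free blanks containing the same kaempferol concentrations.

**3. What should she do with the supposed readings?**

She should confirm the weaker inhibition in the upper wells by colony counts, and report an MIC of 32 µg/mL with turbidity returning at 128–512 µg/mL.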